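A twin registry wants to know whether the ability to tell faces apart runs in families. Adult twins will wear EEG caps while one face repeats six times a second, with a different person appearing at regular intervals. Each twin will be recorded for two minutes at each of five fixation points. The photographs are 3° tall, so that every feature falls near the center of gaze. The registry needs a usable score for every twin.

**Why not keep the faces small to make gaze irrelevant?** Shrinking sharply weakens the identity response without evidently removing fixation differences. Expect only about one adult in seven to reach significance at all five points.

**What should change first?** Enlarge the faces to at least 6.7°, where individual detection levels off. Otherwise, near-threshold noise could masquerade as differences between twins.

**Where should twins look if only one point fits the schedule?** Just below the nasion, the top of the nose, is a reasonable compromise. Its advantage is tentative, so retest weak responders elsewhere.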